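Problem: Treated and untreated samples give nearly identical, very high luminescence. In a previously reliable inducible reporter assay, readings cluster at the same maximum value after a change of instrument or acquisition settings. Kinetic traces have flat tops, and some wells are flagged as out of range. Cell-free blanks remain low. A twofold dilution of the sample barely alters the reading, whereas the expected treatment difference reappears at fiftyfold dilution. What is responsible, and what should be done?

The detector is almost certainly saturated. The new instrument or settings have put both groups above its upper limit, so they return the same maximum value. A twofold dilution leaves them above that ceiling, while fiftyfold brings them back into range and shows that the induction still works.

1. Lower the gain or use an attenuation filter, so that the brightest well reads below about half the stated maximum. Shorter exposure helps on cameras and readers that overflow on total counts, but will not cure a photon counter overloaded by count rate.
2. Check linearity with a twofold dilution series of the brightest sample in lysis buffer, keeping the volume and substrate concentration constant. Work where each step halves the blank-subtracted signal, since compression can begin before wells are flagged.
3. If the settings cannot bring the signal down enough, use black plates or dilute all lysates equally. Fiftyfold is a sensible start, provided it passes the linearity check.
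4. Reread or repeat the affected samples, because clipped values cannot be recovered by calculation. Use retained lysate with fresh substrate if the signal has decayed, and check any normalising reporter for saturation too.

Save the validated settings as a fixed protocol, and include a maximally induced control on every plate to catch any recurrence.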